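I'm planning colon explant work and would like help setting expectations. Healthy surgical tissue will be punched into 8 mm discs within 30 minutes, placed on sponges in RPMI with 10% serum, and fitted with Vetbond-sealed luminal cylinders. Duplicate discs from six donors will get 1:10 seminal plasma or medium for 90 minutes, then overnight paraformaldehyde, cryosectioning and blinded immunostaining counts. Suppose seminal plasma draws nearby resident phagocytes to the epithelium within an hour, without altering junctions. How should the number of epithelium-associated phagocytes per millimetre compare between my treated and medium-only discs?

The count reflects where stained phagocytes lie relative to the epithelium at fixation. Without circulation, any increase must come from resident cells moving. At roughly one to a few micrometres per minute, cells lying tens of micrometres away can arrive within 90 minutes.

Tissue deterioration could imitate or hide that movement, because epithelial shedding would shift the reference boundary and injury could attract phagocytes. However, this would require substantial damage within about two hours of collection. Promptly handled colonic mucosa on sponges generally retains its architecture over that interval, with serious decline taking many more hours. The overnight step is fixation, so it adds no culture time. Punch and glue injury should be concentrated at the rim, outside the central area worth scoring, and is shared by both arms.

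Seminal leukocytes could also stain, but they would be diluted or removed during plasma preparation and would lie on the luminal side of intact junctions. If there were no recruitment, both arms should show similar baseline counts from the normal subepithelial population.

Under the stated supposition, treated discs should therefore show more epithelium-associated phagocytes per millimetre than donor-matched medium discs, with similar junction staining. The adjacent lamina propria may be slightly depleted, while total phagocyte numbers remain about the same.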